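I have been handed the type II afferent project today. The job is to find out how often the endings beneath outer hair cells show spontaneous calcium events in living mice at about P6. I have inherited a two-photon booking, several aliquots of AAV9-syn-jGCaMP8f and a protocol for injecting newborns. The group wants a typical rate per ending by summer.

Before counting anything, I need these little endings to be bright. Beneath inner hair cells, this injection can reveal roughly ten times fewer transients than transgenic GCaMP6, seemingly because scant indicator lets weak signals vanish into noise. I could easily mistake that for naturally quiet fibres. I will therefore start with Snap25-GCaMP6s pups and confirm that type II endings are clearly visible live. The cause is not settled, and these neurons might express the virus better, so I will trust viral rates only after checking them against age-matched transgenics recorded identically.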